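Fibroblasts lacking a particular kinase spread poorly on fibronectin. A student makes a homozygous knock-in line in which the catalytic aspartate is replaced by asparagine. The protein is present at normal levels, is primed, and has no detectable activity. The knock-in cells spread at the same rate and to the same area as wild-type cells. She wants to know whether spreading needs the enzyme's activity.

**When can a single inactive mutant mislead?**

It can mislead when it fails to rescue, since even primed mutants may lose non-catalytic functions. Inactive PKCα D463N binds ATP very poorly and behaves abnormally, whereas inactive D463H resembles wild type. Reports vary between labs, so check any failure by comparing substitutions with measured ATP affinities.

**Does that concern apply here?**

No. Her mutant supports normal spreading at endogenous levels without overshooting, so it retains whatever spreading needs.

**What should she conclude?**

Catalysis is dispensable for spreading under these conditions. She can report this without another mutant.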